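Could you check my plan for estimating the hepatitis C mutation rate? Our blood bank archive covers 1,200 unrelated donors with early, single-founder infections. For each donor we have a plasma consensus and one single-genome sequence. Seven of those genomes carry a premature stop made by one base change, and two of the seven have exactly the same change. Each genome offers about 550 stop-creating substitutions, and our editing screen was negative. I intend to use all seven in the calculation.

Go ahead with all seven. Matching stops inflate a rate when they come from the same host, where a defective genome can leave descendants, probably by using proteins from intact genomes in the same cell. Several sequences then record a single mutation. You have one genome per donor, so your matching pair comes from separate infections and represents two events.

Confirm each stop against its donor's consensus. Then sum the possible stop-creating substitutions over all genomes, including those without stops, to get T = 1,200 × 550 = 660,000. With N = 7, the rate is μ = 3N/T, or about 3.2 × 10⁻⁵ per nucleotide per replication cycle. The factor of three assumes that the three possible changes at a base are equally likely. The exact 95% Poisson interval runs from about 1.3 × 10⁻⁵ to 6.6 × 10⁻⁵.

Mention the matching pair in your report. Note also that the estimate probably runs high, because even a stop seen once may be inherited or introduced during laboratory reverse transcription.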